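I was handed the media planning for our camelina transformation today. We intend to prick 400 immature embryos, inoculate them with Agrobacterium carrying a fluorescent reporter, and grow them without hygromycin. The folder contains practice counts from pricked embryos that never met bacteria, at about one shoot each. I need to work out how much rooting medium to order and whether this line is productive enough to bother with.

First I need a count from embryos that have been both pricked and really inoculated, with no selection. My instinct was to start at 400 shoots and subtract something for infection damage, but that could be wrong in direction. In this explant, inoculation after pricking can give two to three times the shoots of pricking alone. Inoculating intact embryos would not reveal this, since by itself it seems to do nothing.

I'll set up three dishes of 20 for the combination, then matching untreated, pricked-only, and inoculated-only dishes. After 48 hours of dark co-cultivation at 21°C, everything gets 150 mg/L Timentin. I'll score adventitious shoots per starting embryo, dish by dish, and see whether inoculation adds more with pricking than without.

Support for the boost is slim, and our line may differ. Pricked dishes given a mock inoculation will help me tell bacteria from handling.

For now I'll budget 400 × 3 = 1,200 shoots, substitute my own yield when I have it, and recount during elongation before pouring. That figure says nothing about how many will be transgenic.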